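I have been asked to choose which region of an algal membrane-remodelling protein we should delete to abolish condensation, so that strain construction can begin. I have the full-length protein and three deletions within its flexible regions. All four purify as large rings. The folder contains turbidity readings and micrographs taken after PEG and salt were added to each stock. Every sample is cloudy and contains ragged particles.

A quick ranking by turbidity could select the deletion that changes ring clumping and miss the one that affects condensation. The regions I want to compare may be tied up inside the rings, so I need free subunits first.

For each construct, I will titrate urea and follow size by light scattering and folding by circular dichroism. I want the lowest concentration that dissociates all four while sparing their cores, since urea also weakens condensation. I will try around 3 M, without assuming that it suits this protein.

If it does, I will premix each protein in 4 M urea, then add an equal volume of buffered 2 M urea, 200 mM NaCl and 20% PEG 8000. That leaves 3 M urea to hold the rings apart. After fifteen minutes, I will score droplets by microscopy across a protein dilution series.

Before recommending a deletion, I will retest it without urea in an assembly-defective background, whose undeleted version should form droplets. If the cores unfold before the rings dissociate, this assay cannot make the choice.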